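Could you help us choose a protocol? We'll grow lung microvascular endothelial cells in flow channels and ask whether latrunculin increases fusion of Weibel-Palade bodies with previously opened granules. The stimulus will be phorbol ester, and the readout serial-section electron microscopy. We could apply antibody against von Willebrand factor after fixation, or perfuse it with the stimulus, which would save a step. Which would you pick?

The difference is whether the reporter is there while the cells are doing the thing you want to count. A reporter that binds part of a living mechanism can become part of that mechanism. In brain imaging, heavily expressed calcium indicators can make the neurons they monitor more excitable, even to the point of seizures.

Perfused antibody would catch the cargo on its way out, while your drug may also be slowing release. You could overestimate cumulative fusion and conclude that actin normally keeps granules apart.

That is a suspicion for your cells, drug and flow conditions, but it has a basis. In conventional endothelial cultures, disrupting actin with cytochalasin E leaves granules open for minutes with no extra cumulative fusion. The large rise comes only when antibody is also present, probably because trapped cargo stalls clathrin-mediated membrane retrieval. Antibody-only controls look nearly normal.

Choose labelling after fixation, without permeabilisation, using 10 nm gold. To settle the suspicion, also perfuse antibody through one set of latrunculin and vehicle channels. Compare the fractions of fused granules touching another granule. If the interaction applies, the drug-minus-vehicle difference should be larger with perfused antibody.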